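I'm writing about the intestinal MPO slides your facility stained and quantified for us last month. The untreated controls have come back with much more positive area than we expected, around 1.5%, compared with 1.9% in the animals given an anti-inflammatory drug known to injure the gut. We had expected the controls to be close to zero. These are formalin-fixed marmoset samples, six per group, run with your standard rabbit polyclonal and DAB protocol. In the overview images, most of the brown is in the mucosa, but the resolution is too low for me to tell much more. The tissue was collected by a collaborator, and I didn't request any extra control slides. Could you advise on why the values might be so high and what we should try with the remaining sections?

My best bet is that much of the staining is real. Captive marmosets commonly have spontaneous enteritis or colitis, even when they look well, so untreated controls may not be near zero. However, positive area cannot separate neutrophils from background, so the first step is for us to review the existing slides at 40x, with the analysis mask overlaid and an adjacent H&E.

These are the possibilities, likeliest first:

- Background inflammation would show as discrete brown cells with lobed nuclei, often with lymphoplasmacytic infiltrates or crypt abscesses. A pathologist should grade all twelve animals blind. Check the individual values too, since one or two could be raising the mean.
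- The threshold may be too permissive. If the mask includes faint haze, pigment or luminal debris, we can adjust it and reanalyse both groups without using more tissue.
- Nonspecific antibody binding usually gives diffuse colour in epithelium, mucus or plasma cells. More dilute primary and better blocking should reduce it.
- Endogenous peroxidase shows in red cells and granulocytes, particularly eosinophils, and calls for fresh 3% hydrogen peroxide for 10 to 15 minutes. If detection was biotin-based, we should also switch to a polymer system.

Before using the remaining sections, I would run a pilot on two high controls and one treated animal. Each needs a no-primary slide, concentration-matched rabbit IgG, and the primary at its current dilution and two- and fourfold weaker, with marmoset spleen as a positive control if available. Colour without primary implicates the detection system or pigment, while colour appearing only once IgG is added suggests nonspecific binding. If the result remains ambiguous, a second MPO antibody or calprotectin provides a cross-check.

Meanwhile, ask your collaborator for weight and diarrhoea records, and whether gut region and fixation matched between groups. If the baseline is real, compare erosions, ulcer length and neutrophils per square millimetre, because this kind of drug injury is often focal and disappears in a whole-section average.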